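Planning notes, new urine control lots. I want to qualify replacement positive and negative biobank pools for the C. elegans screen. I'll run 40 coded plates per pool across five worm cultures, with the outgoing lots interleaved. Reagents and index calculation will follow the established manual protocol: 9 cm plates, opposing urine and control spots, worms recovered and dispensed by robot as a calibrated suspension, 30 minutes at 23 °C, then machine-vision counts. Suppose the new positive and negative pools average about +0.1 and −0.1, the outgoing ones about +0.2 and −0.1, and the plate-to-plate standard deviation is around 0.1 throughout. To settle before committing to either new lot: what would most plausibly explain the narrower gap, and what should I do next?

The gap has narrowed from about 0.3 to 0.2, entirely on the positive side. With 40 plates per pool, the difference between the positive means has a standard error of roughly 0.02. A shift of 0.1 is therefore unlikely to be plate noise, provided it recurs across the five cultures.

If the lot decision later proved wrong, one suspect would be robotic dispensing. Worms can remain trapped in a droplet until it is absorbed, losing part of their 30 minutes and pulling indices towards zero. However, the interleaved outgoing lots undergo the same handling and still separate. To explain the result, trapping would have to halve the response to one positive pool while sparing the other, which is implausible with coded, interleaved plates. A shared counting bias fails for the same reason.

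The step those controls cannot see is the preparation of the new pool itself. Chemotaxis depends on odorant concentration, sometimes non-monotonically, so the same nominal dilution can put two pools at different points on their response curves. Donor mix, urine concentration and loss of volatiles during storage could each plausibly account for 0.1. A single faulty working dilution could too, although that is less likely if dilutions were made afresh for each culture.

The likeliest explanation is that the new positive pool really is less attractive at the working dilution, while the new negative matches its predecessor. The negative can be accepted if it meets the existing limits. The positive should be held, since it lies only one plate standard deviation above zero and roughly one plate in six would read negative. Next, both positive lots should be compared in a short dilution series from fresh aliquots, with creatinine or specific gravity and storage histories checked. If no dilution reproducibly restores about +0.2, another positive pool should be sourced.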